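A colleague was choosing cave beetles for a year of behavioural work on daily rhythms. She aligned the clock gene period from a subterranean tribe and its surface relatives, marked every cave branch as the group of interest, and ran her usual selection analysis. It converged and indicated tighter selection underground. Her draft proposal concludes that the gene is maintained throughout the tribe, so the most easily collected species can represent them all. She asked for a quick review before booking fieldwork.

The choice of species does not yet follow. RELAX fits ω(test) = ω(reference)^K, with ω being dN/dS, and her labels gave the entire tribe one K. One lineage can push it above 1, indicating intensification, while another in equally dark caves is significantly relaxed. Convergence offers no protection against this, and her convenient beetle could belong to either lineage.

Before booking, she should divide the tribe at its deepest well-supported splits, keeping more than a few short branches in each group. She should then test each group, with its internal branches, against the same explicitly named surface reference, leaving the remaining cave beetles unlabelled and correcting for multiple tests.

If every K points the same way, her summary is reasonable. If they conflict, she should repeat the pooled run without the apparent driver, report the lineages individually, and collect from each. A nonsignificant group remains undecided. She should also map verified stops, frameshifts and splice-site mutations, because pseudogenes within an apparently intensified tribe would warn of mixed regimes or alignment errors.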